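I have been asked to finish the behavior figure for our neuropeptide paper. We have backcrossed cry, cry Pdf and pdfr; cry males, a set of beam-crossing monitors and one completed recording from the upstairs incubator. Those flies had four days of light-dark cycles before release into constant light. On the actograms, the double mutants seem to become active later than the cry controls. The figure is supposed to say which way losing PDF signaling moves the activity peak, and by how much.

Before I write "delay," I need to know how bright that incubator was. Flies without CRY still see, and when PDF signaling is also gone, their phase depends on brightness. The cry Pdf flies could peak several hours after controls in dim light and several hours before them in bright light, while the receptor mutant's lag could vanish. Controls barely move, so they would give me no warning. Neither would another run at the same setting.

The essential change is to run all three genotypes at roughly 30, 300 and 1,000 lux.

1. I will load about 30 flies per genotype per level, with identical entrainment and temperature. I will measure light at the tubes and note lamp type and irradiance, since lux transfers poorly between spectra.
2. I will record nine days of constant light, but take each fly's phase from the peak of a cosine fitted to day two. Double-mutant rhythms fade after four or five cycles, which spoils a long regression.
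3. I will report rhythmicity and period for every group. Over half the double mutants may score arrhythmic across days three to nine. Their periods run about two hours short, so even day two includes drift.
4. At each level I will subtract the control circular mean from the mutant's and wrap the difference d as ((d + 12) mod 24) − 12. Bootstrapping flies will test whether it changes with brightness. Jumps near twelve hours have no clear direction and will need intermediate levels.
5. I will repeat the series, because runs can disagree by two or three hours.

The legend gets a general "delay" only if the sign holds throughout. For now, I can describe a later peak at the measured intensity, adding that brighter light may remove or reverse it. Saying that the clock shifted would also require PER amplitude and localization in the fifth small ventral lateral neuron and the CRY-positive dorsal lateral neurons.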